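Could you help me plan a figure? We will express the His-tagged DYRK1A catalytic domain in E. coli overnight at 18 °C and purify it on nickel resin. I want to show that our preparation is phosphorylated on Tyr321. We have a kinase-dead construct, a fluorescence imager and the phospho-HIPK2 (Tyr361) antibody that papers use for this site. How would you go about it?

Start with the reach of your negative control. Your claim concerns one position, but inactivating the enzyme removes everything it does to itself. Whenever a control abolishes several possible sources of a signal together, the signal vanishes whichever source was responsible, so a selective detector and an indiscriminate one look equally good.

Here the possible sources are all the tyrosines that DYRK1A autophosphorylates. A band in wild type beside an empty kinase-dead lane would support tyrosine autophosphorylation, but crediting it all to Tyr321 could overstate activation-loop phosphorylation. Your antibody does in fact detect bacterially expressed DYRK1A-Y321F, probably through those other tyrosines. Neither its published use nor the resemblance between HIPK2 and DYRK1A makes it site-specific.

I would make Y321F and express it alongside wild type and kinase-dead, all at 18 °C. Probe this panel with any candidate antibodies and with a general phosphotyrosine antibody. Divide each signal by total recombinant protein, taking the kinase-dead lane as background. You want an antibody that loses its signal on Y321F while that mutant still autophosphorylates elsewhere. If none does, map the residue by tandem mass spectrometry. Until then, label the figure "tyrosine autophosphorylation", name the antibody, say that the blot does not identify the residue, and cite the independent mapping of Tyr321 separately.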